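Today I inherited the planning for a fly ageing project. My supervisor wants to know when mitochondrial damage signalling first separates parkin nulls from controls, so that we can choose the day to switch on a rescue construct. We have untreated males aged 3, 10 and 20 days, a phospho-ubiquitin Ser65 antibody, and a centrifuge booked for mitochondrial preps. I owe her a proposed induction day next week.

What could give me the wrong day? If extraction loses the mutant signal, I will call the onset late and we will induce after damage has accumulated. Mitochondrial preps invite exactly that error. Parkin nulls hold their phospho-ubiquitin on distended, disrupted mitochondria in muscle, and little of the excess appears in the usual pellet. Abnormal sedimentation is the likely reason, though unproven. The loss is unquantified, so I cannot correct for it afterwards.

I will therefore lyse the animals whole. Twelve flies per tube go into 180 µL of RIPA with protease and phosphatase inhibitors, kept cold through three 10-second rounds of bead-beating and a 10-minute rest. Only then will I clarify twice at 21,000 × g. I will blot 30 µg, correct for total protein, and compare genotypes within each age, since wild types also gain signal over time. USP2 digestion will show which bands are real.

Mutants should already be strongly positive at day 3. If so, onset precedes our series, and I must sample earlier before naming a day.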